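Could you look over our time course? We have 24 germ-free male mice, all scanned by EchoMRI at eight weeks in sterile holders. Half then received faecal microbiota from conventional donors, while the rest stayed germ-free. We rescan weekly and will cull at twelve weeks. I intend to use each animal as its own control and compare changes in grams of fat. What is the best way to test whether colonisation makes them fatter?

Base that test on fat dissected at twelve weeks. The scanner can read the contents of a large germ-free caecum as fat, and colonisation shrinks the caecum. Your recipients could therefore gain real fat while losing spurious fat, giving a flat curve. Subtracting baseline cannot cancel an error that changes with treatment.

At the cull, weigh each mouse yourself, then take out and weigh its full caecum. Pass the coded carcass to someone who knows neither its treatment nor its caecal size. They should weigh the interscapular brown, inguinal and visceral depots, cutting to the same landmarks every time.

Compare grams between arms, adjusting for size with depot mass = intercept + treatment effect + slope × final live lean mass.

Correcting body weights will not repair the weekly fat values. Nor will a last scan with the caecum out, since that procedure can raise fat readings in colonised animals.

Direct evidence for time courses is lacking, so graph final scanned fat against summed depots. Germ-free points lying higher or scattering more would suggest interference.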